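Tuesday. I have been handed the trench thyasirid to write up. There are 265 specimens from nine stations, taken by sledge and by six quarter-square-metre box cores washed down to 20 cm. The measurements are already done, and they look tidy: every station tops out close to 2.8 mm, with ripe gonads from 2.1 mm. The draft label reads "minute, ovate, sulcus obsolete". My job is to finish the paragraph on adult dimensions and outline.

Would this gear have caught a bigger one? The sledge only grazes the mud, and the cores total 1.5 square metres. Three divided by that area leaves room, at 95% confidence, for two large animals per square metre, more if they cluster. Below 20 cm I know nothing. Nine stations could simply share one blind spot, and ripeness doesn't tell me growth has stopped.

So, after splitting the measurements by gear, my priority is asking the museum for old trench trawls that came up full of mud. I need their other thyasirids too, because a larger, angular, sulcate shell could have been given another name. I'll test matches on prodissoconch diameter and sculpture, then plot height/length against length. If the ratio is still drifting at the top, I can't call the outline final.

It may really be minute. Only scattered observations suggest otherwise for such species, and the same ceiling in those trawls would reassure me. Meanwhile I'll write: "Largest examined shell 2.8 mm, ripe from 2.1 mm. The gear may have missed larger animals, leaving final size and outline unconfirmed."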